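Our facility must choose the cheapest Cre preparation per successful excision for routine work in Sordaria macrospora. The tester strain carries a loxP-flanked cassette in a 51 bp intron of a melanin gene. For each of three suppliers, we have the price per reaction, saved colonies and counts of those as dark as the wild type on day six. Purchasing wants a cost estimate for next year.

These counts arise only when excision is followed by full pigment recovery. Residual loxP in a short intron can delay and weaken pigmentation despite intact splice signals, inflating apparent costs.

1. Genotype colonies of every shade, because pale ones may be excised. Divide reaction cost by the estimated number of true excisants.
2. Rebuild the tester with the cassette about 7 bp upstream of the start codon, where it can block expression yet leave a nearly harmless remnant.
3. Compare confirmed excisants with wild type before trusting colour, because evidence is sparse and varies between labs.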